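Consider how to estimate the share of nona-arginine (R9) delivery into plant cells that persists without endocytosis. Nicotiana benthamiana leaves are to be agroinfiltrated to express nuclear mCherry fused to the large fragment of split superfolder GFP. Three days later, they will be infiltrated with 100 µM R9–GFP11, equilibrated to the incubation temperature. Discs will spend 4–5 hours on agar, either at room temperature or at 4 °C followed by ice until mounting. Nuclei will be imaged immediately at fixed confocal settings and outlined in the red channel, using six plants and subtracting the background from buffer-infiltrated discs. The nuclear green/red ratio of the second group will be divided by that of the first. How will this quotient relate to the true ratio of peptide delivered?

Let's trace what has to happen before we see green. The peptide enters the cell, GFP11 binds the large fragment, and the completed protein forms its chromophore by cyclisation and oxidation. We want to measure entry, but we are cooling all three steps.

Could that matter over 4–5 hours? We could ignore it if signal developed within minutes, but split GFP ordinarily takes hours to approach its plateau even at room temperature. With a rough two- to threefold slowing per ten degrees, it will develop about four to seven times more slowly at 4 °C. For illustration, a one-hour half-time becoming five hours gives us about 95% development in warm discs and 45% in cold ones. We would read roughly 0.5 despite identical delivery. Holding discs on ice and imaging immediately leaves little chance to catch up. The mCherry mostly matured during the previous three days, so dividing by red cannot correct this, and neither can subtracting background.

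We might also saturate the large fragment, which would push the quotient towards one. However, 100 µM outside the cell does not imply saturation inside, and even fully bound reporter must still mature.

So we should expect the quotient to underestimate the true cold-to-warm delivery ratio, making uptake look more dependent on endocytosis than it is. To size the correction, we can add known amounts of GFP11 to reporter leaf extract at both temperatures for the same duration. Alternatively, we can remove or inactivate extracellular peptide, then let both groups mature warm to a plateau. Simply rewarming would restart uptake.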